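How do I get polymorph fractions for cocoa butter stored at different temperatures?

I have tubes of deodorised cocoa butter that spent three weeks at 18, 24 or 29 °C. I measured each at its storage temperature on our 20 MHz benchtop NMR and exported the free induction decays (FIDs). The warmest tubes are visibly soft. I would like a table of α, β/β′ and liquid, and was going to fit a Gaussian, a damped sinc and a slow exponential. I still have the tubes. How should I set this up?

Best answer: Measure them again with an echo train added. One sinc probably cannot describe real β/β′ crystals, so the Gaussian collects the leftovers. It can assign a tenth to nearly a third of the signal to α that is absent, and even make α look dominant in your soft tubes. A fitted α time constant of 8–10 µs is a warning.

Record about 100 µs of FID followed by a CPMG train long enough to capture the liquid decay, using replicate tubes. The echoes help separate liquid from semisolid.

Fit the entire decay by non-negative least squares, with only the amplitudes of these functions free:

- For α, use exp[−½(t/T)²] with 20 linearly spaced T values, strictly within 11–13 µs.
- For oscillating β/β′, use exp[−½(Bt)²]·sin(At)/(At) with 40 linearly spaced A values from 0.145 to 0.190 rad/µs.
- For non-oscillating β/β′, use exp(−t/T) with 100 log-spaced values from 17 to 45 µs.
- For semisolid, use 100 log-spaced exponentials from 50 µs to 2 ms.
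- For liquid, use 100 log-spaced exponentials from 2 ms to 1.2 s.

Choose B by minimising residuals for a well-tempered sample, expecting 0.060–0.067 µs⁻¹, and then fix it. Sum each class, pool both β/β′ families and divide by the total amplitude. Give semisolid its own column.

As a check, fit the FID alone to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with all parameters positive and free. The second moment, M₂ = 1/T² + A²/3, should be near 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′. A high value contradicts a mainly α solid.

Your table will be semi-quantitative and cannot split β from β′. A few percent of false α can remain, and truly α samples can show around a fifth as β/β′. Validation is thin, so confirm representative tubes by X-ray diffraction.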